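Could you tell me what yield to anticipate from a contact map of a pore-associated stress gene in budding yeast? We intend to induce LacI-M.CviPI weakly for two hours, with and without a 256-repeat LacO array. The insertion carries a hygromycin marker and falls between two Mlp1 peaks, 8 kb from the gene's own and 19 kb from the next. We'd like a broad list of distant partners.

With any anchored locus, it matters how much line the probe has been given, since one held tight can touch very little. In this assay, arrays within about 3 kb of a pore attachment lose most of their distant contacts, probably because their movement is restricted, and the gene looks misleadingly solitary.

That requires a peak close by on one side or the other. Your shorter distance is 8 kb, which is past the rise in sensitivity near 6 kb and inside the 7–9 kb working range for discovery.

Something like one or two hundred distant contacts is a reasonable expectation, with Mlp1-bound regions over-represented, although loci vary. Build the strain as designed, call gains against the array-free sample, and count those beyond 30 kb or on other chromosomes.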